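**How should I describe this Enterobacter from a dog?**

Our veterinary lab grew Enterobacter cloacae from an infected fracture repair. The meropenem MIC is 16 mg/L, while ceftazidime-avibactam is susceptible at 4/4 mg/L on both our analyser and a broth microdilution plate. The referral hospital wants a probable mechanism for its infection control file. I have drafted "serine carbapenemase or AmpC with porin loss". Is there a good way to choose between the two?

**Best answer**

That draft would wrongly drop a third candidate, a metallo-β-lactamase (MBL). Avibactam does not inhibit MBLs, so you would expect a producer to be resistant. However, these enzymes need zinc, and the roughly 0.02 mM that test media can contain seems too little for some strains to show resistance. Your two methods share that weakness. The proportion of carriers that look susceptible differs between collections, so no species gets an exemption.

1. Write "KPC, OXA-48-like, or ESBL/AmpC with porin loss likelier; MBL less likely, not excluded".
2. Run PCR or a lateral flow assay that includes NDM, VIM and IMP. This is the essential step, and a panel that also has KPC and OXA-48 will help with your original question.
3. If you cannot get either assay, or you find an MBL gene, test enzyme activity. Make two broth suspensions of the isolate, one containing 5 mM EDTA, and incubate a 10 µg meropenem disk in each for four hours. Move the disks to a susceptible E. coli lawn and incubate overnight. If the disk without EDTA shows carbapenemase activity, a zone at least 5 mm larger with EDTA indicates an MBL.
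4. If there is a gene but no MBL activity, sequence it, since it may be truncated. An accompanying serine carbapenemase can also hide the EDTA effect.
5. Look into zinc only once you know the enzyme works. Repeat the MIC in replicate with no supplement and with several zinc sulfate additions across about 0.07–0.17 mM, including control strains and growth controls. Resistance often appears, but its absence does not exclude an MBL. The evidence for this step is thin and the media are unvalidated, so keep these MICs off the report.

If you find an MBL, mark the susceptible result as unreliable and phone the attending vet.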